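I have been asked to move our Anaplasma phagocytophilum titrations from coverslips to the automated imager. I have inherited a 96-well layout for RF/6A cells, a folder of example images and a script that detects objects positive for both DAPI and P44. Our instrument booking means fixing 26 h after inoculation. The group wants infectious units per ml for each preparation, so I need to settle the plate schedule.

My script cannot recover vacuoles that have already gone. Release starts around 18 h in these cells, removing primary vacuoles and seeding secondary ones, so even perfect detection at 26 h could leave me about fourfold low. Because release needs bacterial protein synthesis, I will dispense chloramphenicol to 105 µM into every well at 16 h and keep it there until fixation. Each counted vacuole should then represent one infectious unit. That timing comes from one strain, so I will inspect our images for clusters of tiny vacuoles before trusting the totals.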